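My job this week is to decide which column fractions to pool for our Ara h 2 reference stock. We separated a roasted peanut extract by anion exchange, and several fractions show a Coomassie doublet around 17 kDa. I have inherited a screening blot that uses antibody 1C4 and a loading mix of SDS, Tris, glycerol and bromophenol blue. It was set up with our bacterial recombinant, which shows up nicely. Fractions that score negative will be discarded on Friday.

I could pour the best fractions down the sink with this screen. That mix leaves disulfides intact, and 1C4 may give no signal from unreduced roasted-peanut Ara h 2. The recombinant is detected regardless, so it cannot warn me. I will take an aliquot of each fraction, add loading mix with DTT to 75 mM final, and heat it for 10 minutes at 95 °C before blotting. Then I will pool the fractions whose reduced aliquots react at 16–18 kDa. Nothing gets thrown away on the strength of an unreduced lane.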